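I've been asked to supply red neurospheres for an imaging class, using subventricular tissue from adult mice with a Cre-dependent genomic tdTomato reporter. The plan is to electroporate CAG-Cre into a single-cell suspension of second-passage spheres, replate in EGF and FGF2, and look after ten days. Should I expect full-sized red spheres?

Plasmid dilution is the obvious worry, but recombination is permanent, so the daughters will stay red.

I am relying on a treatment getting to the cells that matter, though, and any it spares will behave as before. I remember that fly neurons given a death gene can linger for days, possibly still guiding their neighbours. Could my sphere founders be spared too? They are when an adult is electroporated from the ventricle. That route probably favours the ependymal layer, whose labelled cells stall in clusters of 5–10, which is why labelling in the animal is done with tamoxifen and GFAP-CreERT2.

But selection by route needs an intact wall, with some cells better placed than others. Mine will be in suspension, all bathed in DNA, and they already belong to the sphere-forming lineage. I expect full-sized red spheres among unlabelled ones, and I'll run the protocol as written.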